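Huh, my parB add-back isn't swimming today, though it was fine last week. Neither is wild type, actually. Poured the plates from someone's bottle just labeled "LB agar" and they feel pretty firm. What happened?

Those plates almost certainly have too much agar. A bottle labeled "LB agar" is normally 1.5%, whereas swimming needs about 0.3% so that cells can move through the gel. Since wild type stopped too, today's result says nothing against your add-back.

Make a fresh batch with 3 g of agar per liter of LB broth, or last week's exact recipe if that differed. In a hurry, you can mix one part fully melted LB agar with four parts warm sterile LB, though that assumes the bottle is 1.5% and has nothing else in it. Add any antibiotic or inducer you used before once it has cooled to about 50 °C. Pour about 25 mL per plate and let them set for a few hours. They should wobble when nudged, so keep them lid side up.

Stab fresh colonies halfway into the agar, with wild type, mutant and add-back on the same plate if selection allows, and incubate as you did last week. Wild type should give its usual halo, and then you can read the add-back against it.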